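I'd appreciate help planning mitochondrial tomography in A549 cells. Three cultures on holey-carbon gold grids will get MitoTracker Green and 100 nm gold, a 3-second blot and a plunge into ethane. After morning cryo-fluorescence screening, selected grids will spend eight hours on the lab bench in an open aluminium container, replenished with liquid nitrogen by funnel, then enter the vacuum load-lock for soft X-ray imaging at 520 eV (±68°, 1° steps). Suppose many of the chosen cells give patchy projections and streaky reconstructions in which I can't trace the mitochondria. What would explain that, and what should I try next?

At 520 eV, carbon absorbs much more strongly than water, which gives mitochondria their contrast. Ice still absorbs, though: roughly 10 µm removes about two-thirds of the beam. Open liquid nitrogen continually collects frost from room air, and those crystals stick to submerged grids.

Eight hours in an open container, with refills washing in more frost from the funnel, makes ice contamination your likeliest explanation. Clumps several to tens of micrometres across would mottle the projections, cross the cell as you tilt and hide the gold fiducials. Inconsistent views and poor alignment then produce streaks. Your morning screen would miss all this because the frost arrives afterwards. Insufficient blotting would instead darken the field more smoothly, especially at high tilt.

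Prepare fresh grids and, straight after screening, store them in closed boxes under clean nitrogen in a lidded dewar. Use dry funnels and tools, and transfer quickly. Compare zero-tilt X-ray mosaics with morning brightfield images: new surface particles would confirm frost. Lengthen the blot only if clean grids remain uniformly dark.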